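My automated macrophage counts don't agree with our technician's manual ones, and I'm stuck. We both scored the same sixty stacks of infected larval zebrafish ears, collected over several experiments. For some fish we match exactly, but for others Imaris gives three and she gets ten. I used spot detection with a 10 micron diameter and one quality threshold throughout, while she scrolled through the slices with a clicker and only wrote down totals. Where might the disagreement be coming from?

My best bet is that Imaris is merging or missing macrophages where they crowd around the bacteria. Spot detection expects separate, roundish blobs, so it handles sparse ears well and undercounts clusters.

Plot the difference between counts against her count, coloured by experiment. Then have her mark cells in five of the worst stacks, without seeing your spots, and overlay the two.

1. If misses fall within clusters and grow with the count, it's merging. Try 6 to 8 micron spots with a longer Z diameter, checking that branched cells aren't split.
2. If dim cells are missed in particular experiments, it's the threshold, since quality depends on brightness. Set it per experiment by a consistent rule, and check the voxel sizes imported correctly.
3. If her extra cells lie around the edge, you're counting different regions. Agree on a boundary and depth range. The vesicle wall works at 3 dpf, but include a fixed surrounding band at 4 dpf, when recruited macrophages can gather just outside.
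4. If she marks one cell on several slices, the manual count is high. Saved markers and orthogonal views prevent that.

Tune on about ten stacks and validate on others, blind to treatment. A second person's count will show how much agreement is realistic. If clusters remain inseparable, use Surfaces to measure total macrophage volume in the ear, and consider a nuclear reporter for future experiments.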